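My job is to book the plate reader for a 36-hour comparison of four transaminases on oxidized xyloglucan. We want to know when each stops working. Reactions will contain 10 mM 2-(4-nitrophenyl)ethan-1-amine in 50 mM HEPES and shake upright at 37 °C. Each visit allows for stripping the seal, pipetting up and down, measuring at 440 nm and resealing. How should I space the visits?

The spacing is meant to locate plateaus, and a plateau only means something if each reading faithfully counts everything made so far. That's doubtful whenever the signal is a solid. Its apparent absorbance changes with its dispersal, and some can leave on whatever touches it.

This donor yields a red precipitate. Resuspended, it makes the wells opaque, and the readings might be high or low. Deposit removed with a seal is gone from every later point. Adding visits could therefore flatten a curve, and I'd declare an enzyme dead while it was still working.

I'll schedule around a different routine. When the reaction is shaken against adhesive film, this precipitate is known to build up there as a transparent coating, which reads quantitatively up to 1.0 mM product in 200 µL wells. One sheet of clear PCR film goes on at the start and stays for all 36 hours. After the baseline, the plate shakes film down at 600 rpm. A visit then consists of turning it film up, reading nine positions per well through the seal at 440 nm, and returning it upside down. I'll include identically treated 0.1–1.0 mM pyruvate standards, fitting the line once they finish at about 24 hours. For a first run, I'll book 0, 1, 2, 4, 8, 12, 24, 30 and 36 hours, and write "do not peel" on the plate.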